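Destroying most of something needn't destroy the evidence of it, since detection may depend on a small, resilient fraction. Today's reading was about sequencing tuberculosis cultures. Alkaline extraction unpairs DNA, while library preparation requires double strands, yet some cleaned-up alkaline extracts work well. Why is unknown, and other buffers do fail, so each has to be tried.

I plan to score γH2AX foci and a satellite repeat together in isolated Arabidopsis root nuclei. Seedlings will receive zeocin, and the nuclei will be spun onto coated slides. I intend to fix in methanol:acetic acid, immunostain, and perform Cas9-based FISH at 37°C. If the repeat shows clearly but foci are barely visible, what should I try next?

I'd be tempted to declare the treatment incompatible with the measurement. That verdict tends to come too soon when no one has tested the toughest form of the signal. My acid is their alkali, and my resilient fraction could be antibody that has already bound. Moving to separate slides would sacrifice the pairing, perhaps for nothing.

Their method works in its ordinary order, whereas mine would need rearranging. In cultured human cells, methanol:acetic acid extracts histones and wipes out most subsequent staining. Yet staining completed after plain methanol can survive it with no crosslinker, keeping counts while sometimes losing contrast. Even there the reports conflict, so for plant nuclei this is just a lead.

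I'd fix fresh nuclei in methanol for 5 minutes at −20°C and confirm that they stain. After both antibodies, half the slides would get 1:1 methanol:acetic acid for 20 minutes at −20°C, followed by FISH. I'd continue only if both halves gave similar counts, at low zeocin doses too.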